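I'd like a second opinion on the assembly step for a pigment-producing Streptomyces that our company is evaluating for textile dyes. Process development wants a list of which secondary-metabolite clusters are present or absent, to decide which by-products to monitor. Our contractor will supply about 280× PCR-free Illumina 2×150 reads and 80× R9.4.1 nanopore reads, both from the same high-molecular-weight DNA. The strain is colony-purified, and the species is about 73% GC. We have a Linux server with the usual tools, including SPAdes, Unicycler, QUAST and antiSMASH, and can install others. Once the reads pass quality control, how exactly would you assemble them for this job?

Process development will read a missing antiSMASH hit as a by-product they can ignore, so I'm asking how a real cluster could disappear from the assembly. GC dropout is the obvious route, but PCR-free reads at 280×, backed by nanopore coverage, make that a small risk. Colony purification and a shared DNA preparation also make conflicting genotypes unlikely.

Repeats matter more. Modular polyketide and peptide synthetase genes can contain near-identical stretches far longer than your Illumina inserts. SPAdes and hybrid Unicycler start from a short-read graph, which can leave these collapsed or broken. With 80× long reads, I'd rather build the structure from nanopore data. Its residual indels can frameshift biosynthetic genes, but short-read polishing should repair most of them.

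That leaves sequence that never reaches the assembly. Streptomyces chromosomes are linear, often with long terminal inverted repeats and cluster-rich arms, and linear plasmids can carry clusters too. An assembly could lose some of this and still have excellent QUAST statistics, so absence needs checking against the reads.

I'm fairly confident in a normal long-read-first workflow here. Trim the Illumina reads with fastp and use Filtlong to drop nanopore reads below 1 kb and the worst 5%. Assemble with Flye, using nano-hq mode for super-accuracy basecalls or nano-raw for older ones. Polish with Medaka using the matching R9.4.1 model, then Polypolish using all BWA-MEM alignments, then Pypolca in careful mode. Keep every contig, without forcing circularization, and run antiSMASH with KnownClusterBlast.

Before calling anything absent, take two precautions. Map both read sets back and inspect clusters and contig ends for clipping or depth changes, expecting doubled depth over a collapsed terminal repeat. Then assemble the unmapped Illumina reads with SPAdes and search those contigs for the biosynthetic genes you intend to report as missing.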